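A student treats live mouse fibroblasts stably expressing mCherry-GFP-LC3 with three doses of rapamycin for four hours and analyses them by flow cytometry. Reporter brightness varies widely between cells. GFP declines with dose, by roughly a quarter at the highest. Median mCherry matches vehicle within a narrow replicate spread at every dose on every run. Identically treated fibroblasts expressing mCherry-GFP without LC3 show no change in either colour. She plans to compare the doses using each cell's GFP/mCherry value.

**1. Under what circumstances would her planned readout mislead?**

It would mislead if treatment also moved mCherry. Lysosomes quench GFP and then degrade mCherry, sometimes lowering both almost equally within six hours, so division erases real flux. GFP loss and mCherry loss must then be scored separately, each corrected against the line lacking LC3.

**2. Does that concern apply to her samples?**

It does not. Her mCherry holds steady at every dose, leaving no shared decline to cancel, and the control line shows no nonspecific shift. She should keep the ratio, which reduces the noise from uneven expression.

**3. How should she calculate and interpret the result?**

She should gate live, single, reporter-positive cells, calculate GFP/mCherry for each, and divide each well's median by the same-plate vehicle value. A result near 0.75 indicates increased LC3 delivery to acidic compartments, although it does not itself demonstrate degradation. Bafilomycin A1 should largely prevent the decrease. Because labs report mixed findings on mCherry stability, she should inspect that channel again whenever she changes the cells, drug or exposure.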